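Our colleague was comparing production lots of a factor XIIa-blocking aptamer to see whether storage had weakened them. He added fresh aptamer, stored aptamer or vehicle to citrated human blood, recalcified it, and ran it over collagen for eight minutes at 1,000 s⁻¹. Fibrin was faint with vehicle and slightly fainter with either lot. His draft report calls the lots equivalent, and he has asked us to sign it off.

Testing on collagen alone is customary because tissue factor (TF) is expected to bypass factor XIIa, but it leaves hardly any fibrin to inhibit. Active and spoiled lots could look alike. Fibrin on immobilised TF can still depend partly on factor XIIa, so blockade can remove considerably more of it in absolute terms. We recommend repeating the work with collagen plus TF as the deciding surface.

1. Apply two 2 µL spots of fibrillar collagen I at 50 µg/mL. Rinse after an hour, overlay the downstream spot with about 500 pM TF, and block.
2. Titrate TF using vehicle and corn trypsin inhibitor (CTI), the reference factor XIIa blocker. More TF brings fibrin forward, so choose a coating where vehicle fibrin accumulates mostly from four to eight minutes.
3. From every donor, prepare vehicle, each lot, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and the two reference blockers combined.
4. Just ahead of the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. Keep the same shear and duration.
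5. Image platelets and fibrin every two minutes, thresholding above platelet-bound fibrinogen, and note when fibrin first appears.
6. Calculate Δ = vehicle coverage − treated coverage for each donor, lot and surface. Compare lots on the TF spot, and compare surfaces with Δ(with TF) − Δ(without TF). Give baselines, and omit percentages where vehicle is near background.

Before signing, we need to see that TF speeds fibrin formation, inactivated factor VIIa suppresses it, and the combined blockers beat either alone. If CTI has no effect, the TF coating needs adjusting before either lot is judged. These checks matter because the evidence for this design is slim and other laboratories report mixed results. It should not be assumed to apply to our static plasma assays.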